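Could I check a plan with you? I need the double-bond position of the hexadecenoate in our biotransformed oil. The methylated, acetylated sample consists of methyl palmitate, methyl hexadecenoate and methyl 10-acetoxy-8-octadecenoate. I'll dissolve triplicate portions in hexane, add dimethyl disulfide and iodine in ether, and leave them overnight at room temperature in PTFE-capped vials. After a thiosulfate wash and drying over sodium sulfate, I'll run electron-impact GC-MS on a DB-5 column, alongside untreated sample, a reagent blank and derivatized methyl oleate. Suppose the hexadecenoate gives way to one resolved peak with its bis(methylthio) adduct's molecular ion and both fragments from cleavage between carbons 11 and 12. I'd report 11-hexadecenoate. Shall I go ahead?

The assignment depends on whether the diagnostic peak comes from the hexadecenoate and preserves its original bond position. Iodine-catalyzed addition of dimethyl disulfide places a methylthio group on each alkene carbon, and migration of an isolated double bond is not expected under these mild conditions. Incomplete reaction at room temperature would reduce the signal without moving the cleavage site, and loss of the starting peak, together with the oleate control, checks conversion. The adduct should stay in the hexane during the thiosulfate wash and elute readily from DB-5.

The acetoxy ester deserves more attention because its acetate is allylic. It could undergo substitution, rearrangement or loss of acetic acid, giving several products. That would matter if its own double bond were being located. However, those products should retain an eighteen-carbon chain, with no plausible route to a sixteen-carbon adduct showing the right molecular ion and both complementary fragments. Methyl palmitate has no double bond and should pass through unchanged.

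The expected adduct has a molecular ion at m/z 362. Cleavage between carbons 11 and 12 gives m/z 117 from the methyl end and 245 from the ester end, which sum to 362, with methanol loss from the latter giving 213. The common 9-isomer would instead give 145 and 217, so the two would not be confused. A resolved peak, the untreated sample and the reagent blank make an unrelated contaminant improbable. These fragments do not establish cis or trans geometry, but the proposed name claims neither.

The risk of misassignment appears low, so go ahead as planned. The stated result would support reporting 11-hexadecenoate with high confidence.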